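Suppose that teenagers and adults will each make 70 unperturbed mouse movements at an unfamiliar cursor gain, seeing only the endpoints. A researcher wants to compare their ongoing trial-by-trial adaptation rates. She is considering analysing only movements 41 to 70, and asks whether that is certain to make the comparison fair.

1. Exclude the initial decaying errors first. What goes wrong otherwise?

Early rates are lower, probably because people are still learning the mapping, so unequal starting errors can masquerade as unequal adaptation.

2. Is her cutoff certain to work?

No. It is adequate when learning clearly ends before movement 41, so she must plot everyone's errors.

3. What should she report?

She should regress the next change in signed error on current error and negate the slope. Noise alone gives about one, so this cannot prove correction. If errors have settled, she should report late rates, and otherwise try longer sessions.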